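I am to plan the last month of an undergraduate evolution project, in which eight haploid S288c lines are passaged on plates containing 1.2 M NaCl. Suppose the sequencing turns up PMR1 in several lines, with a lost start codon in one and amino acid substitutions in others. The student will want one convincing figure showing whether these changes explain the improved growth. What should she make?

A knockout is tempting, but it would mislead her. On these plates, deleting PMR1 makes S288c more sensitive, whereas evolved alleles, start loss included, make it resistant. I could guess that they keep a little protein, though that's only a hunch.

She needs the start loss and one substitution, each edited into the ancestor's native gene, plus a wild-type control carrying any marker she uses. Her figure will show tenfold dilutions on YPD and the selecting salt plates, with evolved clones and the knockout alongside. We'll call an allele sufficient if it matches its evolved clone.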